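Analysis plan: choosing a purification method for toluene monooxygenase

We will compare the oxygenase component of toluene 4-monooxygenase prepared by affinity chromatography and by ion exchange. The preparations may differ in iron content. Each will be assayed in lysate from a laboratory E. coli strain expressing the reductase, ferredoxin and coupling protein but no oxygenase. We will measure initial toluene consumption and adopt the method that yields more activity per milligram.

Each preparation will be assayed over a range of doses before the methods are ranked. When lysate provides the partners, a large addition of oxygenase can give less total activity than a small one. Iron-deficient Rhodococcus isoprene oxygenase does this, restoring inactivated lysate at about 0.1 mg per mg of lysate protein but only partly restoring it at 0.25. We do not assume that the toluene enzyme does likewise, but if it does, a single high dose could lead us to reject a good method.

1. Pool enough lysate for the whole comparison, and measure the protein concentrations of the pool and both preparations.
2. Set up duplicate vials of each preparation at 0, 0.025, 0.1 and 0.25 mg per mg of lysate protein. Hold the lysate constant and equalize volumes with storage buffer.
3. Include lysate from cells expressing the complete enzyme, handled identically, to confirm that the assay conditions support turnover.
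4. Start all vials with the same amount of toluene, and fit the initial linear decline. Subtract the mean zero-dose rate to obtain net rates.
5. Plot net rate against milligrams added. If it continues to increase at the highest dose, extend the series upward. If it flattens or falls early, add smaller doses.
6. Identify, separately for each preparation, the range where net rate is proportional to dose. Within that range, calculate specific activity as net rate divided by milligrams of added oxygenase. Show the other points on the plot, but exclude them from this calculation.
7. Count a preparation as active if any dose reproducibly exceeds background, even when its largest dose gives little activity.

We will adopt the method with the higher specific activity in its proportional range, and choose the simpler method if the difference lies within the variation between replicates.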